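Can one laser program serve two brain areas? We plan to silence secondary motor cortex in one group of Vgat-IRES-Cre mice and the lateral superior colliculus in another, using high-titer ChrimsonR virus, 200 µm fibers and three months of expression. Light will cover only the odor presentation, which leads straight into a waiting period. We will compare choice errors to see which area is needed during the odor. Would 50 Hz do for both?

Use two programs, each at the lowest rate that gives full silencing. Cortex is completely suppressed at only 10 Hz. Drive it faster and it stays inhibited beyond the last flash, so errors you credit to the odor period might really originate during the wait. The colliculus is only partly silenced below 20 Hz, so you cannot simply copy the cortical setting either. Keep both at 635 nm, 2 ms per pulse and 2 mW out of the patch cable, and run cortex at 10 Hz and colliculus at 20 Hz.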